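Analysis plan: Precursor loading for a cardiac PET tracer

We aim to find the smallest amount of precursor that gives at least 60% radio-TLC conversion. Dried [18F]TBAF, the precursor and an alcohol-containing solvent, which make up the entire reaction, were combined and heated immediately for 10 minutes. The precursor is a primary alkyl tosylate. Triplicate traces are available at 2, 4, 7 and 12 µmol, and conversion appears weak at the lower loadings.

Loading curves can overstate precursor needs in copper-mediated labeling of aryl boronates when fluoride has not first been stirred with the copper. Our reaction is a direct tosylate displacement containing no copper, so that concern does not apply, and we will analyze the existing runs as usual.

For each trace, we will divide product counts by total lane counts after background subtraction. We will plot the mean and standard deviation against loading, select the lowest amount that consistently reaches 60%, and confirm product identity by HPLC co-injection.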